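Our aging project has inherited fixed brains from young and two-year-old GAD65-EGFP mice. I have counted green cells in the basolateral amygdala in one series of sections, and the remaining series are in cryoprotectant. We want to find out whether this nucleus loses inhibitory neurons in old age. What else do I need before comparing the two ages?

In the basolateral amygdala, about a third of this line's green cells appear to be principal neurons, despite its interneuron selectivity in cortex. A falling green count could therefore reflect either class. Stain your spare series for CaMKII alongside interneuron markers, ideally confirming with Slc17a7 and Gad1 in situ hybridization. Recount, classifying each green cell by its markers, and compare confirmed interneurons between ages. List principal and unresolved cells separately. The one-third figure has thin support, so measure the excitatory fraction at both ages instead of subtracting a fixed share.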